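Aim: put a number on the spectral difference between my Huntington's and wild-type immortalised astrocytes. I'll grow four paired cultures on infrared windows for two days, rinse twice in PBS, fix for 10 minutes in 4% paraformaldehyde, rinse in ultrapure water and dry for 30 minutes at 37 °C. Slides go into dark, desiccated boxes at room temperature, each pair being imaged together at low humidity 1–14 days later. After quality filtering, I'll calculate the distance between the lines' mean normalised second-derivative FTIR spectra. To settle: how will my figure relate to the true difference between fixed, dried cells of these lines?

Your spectra will respond to the protein, lipid, nucleic acid and carbohydrate left after fixation, along with any water in the sample or beam. Second derivatives suppress broad baselines and normalisation removes most of the thickness effect. Derivatives also accentuate sharp water vapour lines, but imaging each pair together at low humidity should keep those small and largely shared.

Storage could matter, since lipids can oxidise even in fixed cells. However, dark, dry conditions slow that chemistry, and the dominant protein bands should change little in two weeks. Both members of each pair are also the same age, so shared drift cancels in their difference. To distort your figure, the lines would have to age differently by an amount approaching their original separation, which is unlikely. It would show as a trend in the paired differences with storage time, particularly near 1740 and 3010 cm⁻¹.

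The other consideration is that identical lines would still give a distance above zero, because any residual variation adds to it. Averaging many cells makes detector noise small, leaving mainly variation between cultures. For Euclidean distance with four pairs, the expected squared result is the true squared distance plus a quarter of the total variance of the paired differences. If their scatter is half the true distance, the inflation is roughly 3%, and if it equals the true distance, roughly 12%. It only dominates when the lines differ by much less than the pairs vary, which you would see as four difference spectra with little shape in common.

For a difference that recurs across your pairs, expect your figure to be close to the true distance between fixed, dried cells of these lines, with a slight upward bias and no appreciable storage contribution. I would run it as planned.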